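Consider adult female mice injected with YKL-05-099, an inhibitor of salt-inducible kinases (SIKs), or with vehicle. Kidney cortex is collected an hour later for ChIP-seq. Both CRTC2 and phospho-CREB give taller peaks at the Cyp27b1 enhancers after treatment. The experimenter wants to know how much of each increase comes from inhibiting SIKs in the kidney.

Parathyroid hormone (PTH) activates protein kinase A, which phosphorylates CREB and inhibits SIKs, releasing CRTC2. Occupancy therefore depends on both local drug action and circulating hormone.

Define R as treated divided by vehicle normalized read density. As rough bookkeeping, ignoring interactions and off-target activity,

R − 1 = D + H,

where D is the direct contribution and H comes from altered hormone levels. Crediting everything to renal SIKs assumes H = 0. Yet YKL-05-099 can elevate PTH, so H may rival a hormone injection.

One ratio cannot determine two unknowns, which dictates the additional measurements.

1. To learn whether H matters, assay PTH and the suppressor FGF23 across 0.5 to 24 hours. Published experience is mixed, so check hours one to three yourself.
2. To approximate D, use an unrelated inhibitor with comparable target engagement and unchanged PTH. SK-124 can recruit CRTC2 without increasing PTH or phospho-CREB, implying a small D for phospho-CREB.
3. To recognize H, inject PTH and harvest near 30 minutes, since its signal can vanish by 60.
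4. Because compounds also differ in potency and selectivity, block PTH signaling. D should remain while PTH's contribution disappears.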